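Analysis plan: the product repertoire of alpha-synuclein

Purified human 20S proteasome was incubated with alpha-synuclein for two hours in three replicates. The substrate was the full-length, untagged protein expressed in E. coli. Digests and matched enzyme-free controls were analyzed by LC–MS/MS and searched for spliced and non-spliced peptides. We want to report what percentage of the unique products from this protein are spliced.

The substrate is a whole recombinant protein with its natural ends. Short synthetic peptides inflate the spliced share because their arbitrary ends give products that are about half spliced, against roughly 13% internally, and their synthesis errors can mimic splicing after digestion. They require separate terminal and internal analyses and precursor screening. Neither arbitrary ends nor chemical synthesis is involved here, so the ordinary pooled calculation applies. We will remove control identifications, divide unique spliced products by all unique products, and report each replicate's percentage as a measure of sequence diversity.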